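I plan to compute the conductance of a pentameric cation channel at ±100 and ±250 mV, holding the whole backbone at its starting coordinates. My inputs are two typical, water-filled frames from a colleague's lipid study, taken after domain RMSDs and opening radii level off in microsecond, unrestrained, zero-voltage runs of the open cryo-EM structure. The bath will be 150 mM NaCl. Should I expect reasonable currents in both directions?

Holding an entire protein still preserves any bottleneck in the starting model, so it matters where that model comes from. With deposited cryo-EM coordinates, an overly compact extracellular domain can pinch the side entrances, starving an open pore and making inward current severalfold too small.

That requires the restraints to go on before the protein has relaxed. Your frames come from long free runs in which the openings have settled and the pore remains wet, which is just what voltage runs should start from.

Expect substantial current both ways, though only approximate agreement with experiment, since some asymmetry can remain and outward conductance may run high. Go ahead and restrain each backbone to its own frame at 5 kcal/mol/Å², with at least three 150 ns replicates per voltage.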